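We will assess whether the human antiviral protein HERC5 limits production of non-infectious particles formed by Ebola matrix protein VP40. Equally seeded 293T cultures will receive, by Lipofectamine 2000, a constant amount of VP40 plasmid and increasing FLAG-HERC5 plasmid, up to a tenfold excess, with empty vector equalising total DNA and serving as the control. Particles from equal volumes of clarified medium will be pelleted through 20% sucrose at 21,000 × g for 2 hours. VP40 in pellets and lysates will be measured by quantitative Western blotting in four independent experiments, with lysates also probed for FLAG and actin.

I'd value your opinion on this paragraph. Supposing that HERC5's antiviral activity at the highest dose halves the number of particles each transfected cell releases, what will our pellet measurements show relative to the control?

At the highest dose, the pellets should contain about half as much VP40 as the control pellets, with lower doses probably falling between the two.

VP40 is the main structural protein of these particles, so its signal follows particle number provided that their average size is similar. The sucrose cushion leaves most soluble VP40 behind, and incomplete recovery should affect all samples in the same proportion. Because you seed equally and process equal volumes, halving the output per transfected cell halves the signal.

A tenfold plasmid excess does raise the thought that sick or dying cells might lower the yield further. For that to happen, the high-dose cultures would have to suffer appreciably more than the controls. Most transfection toxicity comes from the lipid and total DNA, and your empty vector gives every culture the same load. HERC5 itself is an interferon-induced ligase with no particular reason to kill 293T cells over a short transfection. Substantial cell loss would also be evident in the monolayers and in actin from equal fractions of lysate. I would not expect toxicity to shift the result materially.

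The design is sound for this measurement. Keep the bands within the linear range, express each pellet relative to its own experiment's control, and report the mean and interval across the four experiments. Present lysate VP40 alongside, since it will show whether the reduction reflects less VP40 in the cells or less efficient release.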